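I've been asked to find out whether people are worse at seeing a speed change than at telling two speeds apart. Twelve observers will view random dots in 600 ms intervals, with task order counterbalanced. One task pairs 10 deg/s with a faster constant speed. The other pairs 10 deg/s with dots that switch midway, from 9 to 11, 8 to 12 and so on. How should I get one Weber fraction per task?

Practice is the obvious worry, but counterbalancing spreads it over both tasks.

What slows me down is that one stimulus has two sizes: how far it moves from its own beginning, and how far it sits from the alternative. In a forced choice, people can use any difference that gives the right answer. If they use a small one and I record a large one, my bookkeeping turns into their insensitivity.

Take someone who can just tell 12 from 10, a Weber fraction of 0.20. She can pick out the 8-to-12 interval simply because it finishes faster, without ever seeing the switch. If I credit her with needing a step of 4, she scores 0.40, and if I divide by the starting speed of 8, she scores 0.50. I'd announce a large deficit in someone who has none. Even if she compared the changes within the intervals, her full step would be about 1.4 times her ordinary threshold.

So the comparable threshold is the difference between intervals. I'll fit change accuracy against d, the end speed minus 10, and ordinary accuracy against Δ, the test speed minus 10. I'll read both at 75% correct and divide both by 10. Then I'll estimate d/Δ within observers, with a confidence interval, and argue for an extra cost only if it is reliably above 1. The full step goes in a labelled second analysis.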